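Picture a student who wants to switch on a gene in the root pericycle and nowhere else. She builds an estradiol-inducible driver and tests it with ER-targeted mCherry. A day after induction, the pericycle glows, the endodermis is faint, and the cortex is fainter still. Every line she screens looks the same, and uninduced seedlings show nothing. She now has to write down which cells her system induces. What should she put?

She can't say until she has looked at the nuclei. We trust ER reporters because protein in the lumen generally stays home. But some mCherry may never enter the ER, and that free protein slips through plasmodesmata. It makes a gradient in every line, because every line carries the same construct.

So she zooms in, exposes for the faint cells and takes thin sections through their nuclei, layer by layer. A dark nucleus with a bright ring and a network means ER signal. She counts that cell as induced, unless it inherited the protein through division. A filled nucleus and cytoplasm mean free protein. If that is all she sees, and it fades with distance from the pericycle, it probably moved in, though weak expression remains possible. Haze running across cell walls is just stray light.

Then she checks the boundary with ER-targeted YFP on the same driver, at comparable sensitivity, or with RNA in situ hybridization. Could she just remove an internal start codon that skips the signal peptide? Perhaps, but that fix is unproven, so she would need the same checks.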